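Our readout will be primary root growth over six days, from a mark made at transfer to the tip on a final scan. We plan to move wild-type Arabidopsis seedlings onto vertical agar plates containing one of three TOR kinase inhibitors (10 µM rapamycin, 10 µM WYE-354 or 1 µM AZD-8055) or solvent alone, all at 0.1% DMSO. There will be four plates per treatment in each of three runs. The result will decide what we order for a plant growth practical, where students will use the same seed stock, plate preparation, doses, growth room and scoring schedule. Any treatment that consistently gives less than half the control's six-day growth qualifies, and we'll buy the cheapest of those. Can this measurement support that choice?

I need to pick the cheapest treatment that will reliably halve root growth in the students' hands. A suitable one would give less than half the control's extension in all three runs. What could give that result here and then fail in class?

Unequal starting lengths won't, because marking at transfer counts only new growth. Solvent is matched at 0.1% DMSO. One odd plate or batch could mislead me, but four plates in each of three runs should expose that, and a borderline compound is unlikely to qualify consistently. If control roots reached the bottom of the plate, inhibition would be understated, so that wouldn't qualify a weak compound.

Rapamycin gives me pause. It needs FKBP12 to inhibit TOR, and the Arabidopsis protein supports this poorly, so wild-type roots may respond little even at 10 µM. The other two compete with ATP and don't share that requirement. A weak rapamycin result would therefore say little about whether TOR controls root growth. But it would correctly tell me not to buy rapamycin for these seedlings on these plates.

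Conversely, a compound might shorten roots partly through off-target effects, and the unequal doses prevent a ranking of potency. Neither affects the purchasing rule, which asks only whether that compound at that dose halves growth.

What about decay in the agar, or an early arrest followed by recovery? A single final scan would hide the time course. However, the students will prepare plates the same way and score the same six-day interval, so any such loss of activity is already included in my result. The shared seed stock and growth room likewise cover differences in sensitivity due to genotype, light or temperature. I'm measuring the very outcome the class needs, under the conditions it will use.

The measurement can support the choice. I'll run it as planned and buy the cheapest treatment that consistently gives less than half the control's growth.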